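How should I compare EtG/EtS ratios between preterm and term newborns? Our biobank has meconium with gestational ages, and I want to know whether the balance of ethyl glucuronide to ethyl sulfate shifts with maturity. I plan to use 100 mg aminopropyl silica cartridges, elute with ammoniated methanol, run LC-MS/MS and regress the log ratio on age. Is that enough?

Change the elution first. Ammoniated methanol releases meconium interferences that can distort each marker differently, biasing your ratio.

From the loaded, rinsed and dried cartridge, collect EtS using 25% ammonium hydroxide diluted 5:95 in **acetonitrile**. That solvent keeps EtG and the interferences on the sorbent. Next, flush out the interferences with **1%** formic acid in methanol, which spares EtG at this stage. Rinse with methanol, dry, and collect EtG with **3%** formic acid in methanol. Each portion is 1 mL. Evaporate the fractions separately and quantify against matrix-matched calibrators before fitting your regression.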